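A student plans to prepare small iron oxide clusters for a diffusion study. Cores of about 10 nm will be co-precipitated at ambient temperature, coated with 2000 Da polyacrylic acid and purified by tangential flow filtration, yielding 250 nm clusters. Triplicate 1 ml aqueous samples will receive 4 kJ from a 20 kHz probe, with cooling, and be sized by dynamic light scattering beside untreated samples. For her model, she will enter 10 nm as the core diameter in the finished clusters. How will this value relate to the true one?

Two different sizes are involved. The cores are crystals whose diameter is set during co-precipitation, whereas the 250 nm clusters are assemblies of many cores, polymer and water. Coating and filtration change how the cores are grouped and remove free material, but should barely alter the crystals.

Sonication is the step that might plausibly change them, since 4 kJ in 1 ml is a heavy dose. However, cavitation breaks objects by applying different forces across them. A loose 250 nm cluster offers appreciable span and weak contacts between particles, while a 10 nm crystal moves almost entirely with the surrounding liquid. Fracturing it would take stresses roughly in the gigapascal range, far above those needed to separate neighbours. Erosion is also unlikely to matter: even a 10% reduction in diameter requires losing about 27% of each core's volume, which is implausible for such an insoluble oxide in cooled water. Any oxidation of magnetite towards maghemite would leave its dimensions almost unchanged.

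The entered 10 nm should therefore be close to the true mean core diameter in both treated and untreated clusters, within the accuracy of the original estimate and the usual spread of a few nanometres from co-precipitation. A smaller light-scattering diameter after sonication would reflect clusters coming apart into groups with fewer cores. She can keep 10 nm for the cores and use the measured hydrodynamic diameter to describe diffusion of the whole clusters.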